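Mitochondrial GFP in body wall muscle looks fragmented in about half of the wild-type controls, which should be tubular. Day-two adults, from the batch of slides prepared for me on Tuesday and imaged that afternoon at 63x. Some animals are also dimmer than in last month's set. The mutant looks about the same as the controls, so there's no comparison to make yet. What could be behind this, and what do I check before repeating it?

My best bet is that the worms deteriorated on the slides. Muscle mitochondria can fragment within tens of minutes under a coverslip, through oxygen shortage or squashing, and sick or dying animals can also look dimmer. Ask whoever made the slides when they were mounted, in what, and on what pad. Sodium azide is a particular suspect because it poisons respiration. Check that the worms were mounted alive, as heat fixation, sometimes used to clear gut autofluorescence, can dim and disorganise mitochondrial reporters. Also sort Tuesday's images by time, since worsening along each slide points to waiting.

Next most likely is the culture. Starvation, contamination, warmth or internal hatching can all cause fragmentation. Dimness alone could be a settings change, so compare the metadata with last month's.

Before repeating, mount about ten well-fed controls yourself in 5 to 10 mM levamisole in M9, on a fresh 3 to 5% agarose pad, unsealed. Image immediately at low power, then at 15, 30 and 60 minutes, alongside a slide made Tuesday's way. If yours start tubular, the preparation was responsible, and you've learned your working window. If they're already fragmented, try 0.1 micron polystyrene beads on 10% agarose without drug, then day-one adults from clean plates at 20°C or a fresh thaw.

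For the real comparison, make one slide at a time, alternate genotypes, and score the same body region blind. Tuesday's set can't tell you whether the mutant has a phenotype.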